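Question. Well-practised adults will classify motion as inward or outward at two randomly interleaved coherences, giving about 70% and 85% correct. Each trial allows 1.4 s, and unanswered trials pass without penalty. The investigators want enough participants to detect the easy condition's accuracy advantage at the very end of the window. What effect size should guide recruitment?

Model answer. Fatigue should not bias the comparison, since the coherences are interleaved. The difficulty is that the effect is to be measured at a boundary that participants can foresee. As known time runs out, decision makers appear to commit on ever less evidence, and a choice based on almost none gains little from a better stimulus. Borrowing the overall 15-point gap, or the gap between two fixed-bound plateaus, could thus greatly exaggerate the effect at 1.4 s. A null result might then be blamed on too few participants.

The plausible effect is close to zero. Even without penalties, both curves can descend gradually to about 50%, the easy one dropping further, with very few omissions. This is not found everywhere, so run a pilot before recruiting. Count omissions, fit piecewise logistic curves per person and coherence, and obtain confidence intervals at 1.4 s. If the curves converge, test the advantage earlier in the window, or size the study for a precise estimate of the endpoints.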